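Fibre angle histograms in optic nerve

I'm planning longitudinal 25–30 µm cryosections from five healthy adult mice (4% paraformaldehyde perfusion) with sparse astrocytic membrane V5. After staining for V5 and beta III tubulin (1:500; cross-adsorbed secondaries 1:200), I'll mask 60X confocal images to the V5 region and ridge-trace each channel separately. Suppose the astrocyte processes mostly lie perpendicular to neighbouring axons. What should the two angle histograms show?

The histograms should peak about 90° apart, with tubulin along the nerve axis and V5 across it. If the tubulin antibody also labelled astrocytes, masking to V5 could make both channels trace the same processes and pull the peaks together. That would require astrocytic staining rivalling the axonal signal. Healthy adult astrocytes express little or no beta III tubulin, whereas the densely packed axons crossing the mask are rich in it, and cross-adsorbed secondaries limit cross-labelling. The straightforward expectation therefore holds: with the nerve axis set to 0°, expect a narrow tubulin peak near 0° (equivalently 180°) and a broader V5 peak near 90°.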